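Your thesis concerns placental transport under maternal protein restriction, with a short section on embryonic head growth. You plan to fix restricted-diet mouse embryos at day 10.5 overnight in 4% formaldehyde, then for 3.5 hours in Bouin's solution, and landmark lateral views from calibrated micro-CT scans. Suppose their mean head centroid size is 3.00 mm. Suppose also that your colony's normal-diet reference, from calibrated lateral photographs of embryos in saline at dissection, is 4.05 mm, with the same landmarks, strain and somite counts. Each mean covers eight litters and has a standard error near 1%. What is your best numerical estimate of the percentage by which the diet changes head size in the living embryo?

Dividing 3.00 by 4.05 gives 0.74, an apparent deficit of 26%. With standard errors near 1% and eight litters per group, sampling noise cannot explain that. However, your restricted embryos are fixed and your reference embryos are fresh, so the ratio is the diet effect multiplied by whatever preparation and imaging do.

The imaging difference is probably minor. Both methods are calibrated and use the same landmarks in lateral view, so you are not comparing a three-dimensional centroid size with a two-dimensional one. A ten-degree tilt would shorten an axis by under 2%. Strain is matched, and matching somite counts removes most of any size difference due to developmental delay.

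Fixation is much harder to dismiss. A day 10.5 head is watery tissue around fluid-filled vesicles, with no skeleton to hold its dimensions. Formaldehyde followed by acidic Bouin's solution can contract it substantially, though results on this differ between labs. I would allow roughly 15% to 30% linear shrinkage, with about a quarter as a working value, although that is a judgement and not a calibration of your protocol. Centroid size scales linearly, so a normal 4.05 mm head would then measure about 3.04 mm, almost exactly your value.

Working backwards across that range puts your living restricted heads between 3.5 and 4.3 mm, or about 13% smaller to 6% larger than normal. By contrast, a true 26% linear deficit would mean about 60% less volume, which is implausible at equal somite number so early in gestation.

My best estimate is about 0% change in living head size, uncertain by roughly ten to fifteen percentage points. I am fairly confident that fixation shrinkage explains most of the gap, but a modest diet effect remains possible. Before reporting a diet effect, put somite-matched normal-diet embryos through the identical fixation and scanning.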